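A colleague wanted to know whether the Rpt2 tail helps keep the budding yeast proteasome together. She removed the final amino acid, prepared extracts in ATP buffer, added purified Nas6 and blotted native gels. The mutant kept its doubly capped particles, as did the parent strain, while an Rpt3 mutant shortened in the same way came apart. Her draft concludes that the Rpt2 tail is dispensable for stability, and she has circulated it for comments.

That conclusion would dismiss a tail that does contribute. Losing one residue makes Rpt3 or Rpt5 mutants sensitive to Nas6, but Rpt2 responds only when its entire three-residue HbYX motif is gone. The Rpt3 control therefore validates the Nas6 preparation without validating the Rpt2 allele. The remaining tyrosine might still contact its pocket, although that explanation is untested.

She should rebuild the strain with all three residues deleted. It will be viable and will supply enough 26S to assay. She should then make mutant and parental extracts with 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and probe native blots for regulatory and core particles. Dissociation means that doubly capped particles decline while free regulatory particle rises, compared with the same strain untreated.

The response should be weaker than that of her Rpt3 control. If it is faint, she can go up to 10 µM Nas6, which wild type tolerates. Until then, her draft can say only that removing one residue caused no detectable dissociation.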